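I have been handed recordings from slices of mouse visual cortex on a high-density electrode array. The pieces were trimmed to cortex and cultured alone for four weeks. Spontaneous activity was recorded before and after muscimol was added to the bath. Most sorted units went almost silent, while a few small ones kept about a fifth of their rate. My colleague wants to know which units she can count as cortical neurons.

The usual first move is to count the well-isolated, suppressed units as cortical. Is there any reason not to here?

In an intact animal, I would hesitate. Cortical muscimol can remove roughly 80% of the firing in thalamocortical axons too, although labs report mixed results and the effect needs checking in each preparation. Small units still firing beside nearly silent neighbors would then send me to their multichannel averages, looking for a slow, widespread second peak. I would confirm any candidates by silencing the thalamus.

But these pieces contain only cortex and have grown alone for four weeks. Thalamic fibers cut at dissection have long since degenerated, and there are no thalamic cell bodies to replace them. Whatever fires on this array is of cortical origin, including the units that were only partly suppressed.

So I will go ahead as usual. I will remove noise and duplicates, check refractory periods and waveform stability, and count the units that pass as cortical. My colleague will get that list, with each unit's rate before and after the drug.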